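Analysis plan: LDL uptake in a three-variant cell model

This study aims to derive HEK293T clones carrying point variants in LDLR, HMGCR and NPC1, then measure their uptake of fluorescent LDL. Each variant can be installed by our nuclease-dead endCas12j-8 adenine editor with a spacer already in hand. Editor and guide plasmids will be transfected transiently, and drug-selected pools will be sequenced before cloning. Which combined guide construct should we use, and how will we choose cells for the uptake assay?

All three spacers will be expressed from one U6 promoter, each following a direct repeat. No tRNAs or ribozymes will separate them. Although array processing by purified Cas12j depends on RuvC, this RuvC-dead editor edits three loci from such an array in transfected HEK293T cells, even without a terminal ribozyme. Engineering the release of each guide would add length and complexity ahead of any need.

The first analysis will compare this bare array with pooled single-guide plasmids at identical editor and total guide DNA amounts. If conversion at a variant base is consistently poorer with the array, we will conclude that it costs efficiency there. In that event we will add one HDV ribozyme at the array's end, the layout known to give about the same editing as separate guides.

Pool percentages describe each locus separately and do not give the frequency of triple-edited cells. We will therefore genotype single-cell clones at all three loci and take those with the intended variants into the LDL assay.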